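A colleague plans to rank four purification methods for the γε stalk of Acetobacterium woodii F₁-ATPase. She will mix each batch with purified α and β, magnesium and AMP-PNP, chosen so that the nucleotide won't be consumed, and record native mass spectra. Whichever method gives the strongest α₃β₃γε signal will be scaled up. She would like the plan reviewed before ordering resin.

Even excellent batches could score zero. With AMP-PNP, this enzyme's native spectra stop at α₂β₂γε, for unknown reasons, whereas ATP, ADP and ATPγS give complete rings. That failure would show neither a bad stalk preparation nor a need for hydrolysis. Results differ between labs, so she should first test her nucleotide on one batch beside wild type with ATP, confirming any missing ring in solution. If she wants to avoid ATP, she should switch to ADP, verify that all three αβ pairs appear, and then rank the batches.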